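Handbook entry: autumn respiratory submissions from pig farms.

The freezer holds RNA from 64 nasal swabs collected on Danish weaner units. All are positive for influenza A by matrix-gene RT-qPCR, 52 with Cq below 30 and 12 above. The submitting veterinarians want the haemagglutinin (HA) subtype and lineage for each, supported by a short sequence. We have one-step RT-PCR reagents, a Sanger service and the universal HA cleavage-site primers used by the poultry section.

Amplify these extracts with a pool containing one primer pair per swine lineage. Universal primers validated mainly on birds can miss most European pig swabs, even strong positives.

1. Align recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences separately, because a single consensus compromises fit.
2. Give each lineage a pair spanning 180–230 bases across the cleavage site. Limit degeneracy and match the 3′ ends closely, since extension starts there.
3. Pool at 0.2 µM per primer, so one reaction covers all four.
4. Run one-step RT-PCR, adapting to your enzyme: 48°C for 30 minutes; 94°C for 2 minutes; 45 cycles of 94°C/30 seconds, 55°C/30 seconds and 68°C/40 seconds; then 68°C for 2 minutes.
5. Gel-purify, sequence and compare with references, because band size cannot establish lineage.

Budget for roughly 50 sequences, with few from above Cq 30. Evidence is limited and mismatch is only the likely cause, so pilot every lineage. If a strong sample fails HA but amplifies another segment, inspect primer fit before repeating it.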